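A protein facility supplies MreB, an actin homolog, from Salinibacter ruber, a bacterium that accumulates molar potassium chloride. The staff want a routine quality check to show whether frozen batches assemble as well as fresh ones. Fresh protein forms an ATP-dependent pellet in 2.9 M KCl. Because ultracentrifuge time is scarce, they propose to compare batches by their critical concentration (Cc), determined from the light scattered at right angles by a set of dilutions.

**Question 1. If a thawed batch shows no increase in scattering after ATP is added, should it be discarded?**

No, that observation is insufficient. A salt-adapted actin can form sedimentable polymer that gives no measurable scattering, even after hours. Crowding with PEG can make assembly visible, perhaps by drawing short or unstable filaments into bundles. Without it, good batches might fail the check. This behavior is known from one haloarchaeal protein, so the staff must find out whether it applies to their bacterial one.

**Question 2. How should they develop the assay?**

They should measure the stock concentration, choosing BCA if the sequence has no tryptophan, and exchange it into nucleotide-free buffer (10 mM HEPES at pH 7, 2.9 M KCl, 5 mM MgCl₂, 0.5 mM TCEP, 0.2 mM EGTA).

The deciding experiment uses fresh protein at the top concentration, with 3 mM MgATP and either no PEG or 17.6% PEG 8000. Each condition needs an ADP partner and a blank lacking protein. PEG may crystallize KCl, so they should inspect the tubes and record the final salt. If the uncrowded sample scatters well, they can leave PEG out. Otherwise, they adjust it until ATP responds clearly and ADP barely registers.

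Dilutions on both sides of the pelleting threshold then stand for three hours at 37 °C before being read at 315 nm and 90°. Later readings confirm completion. After subtracting matched blanks, they fit intensity to I = b + m·max(0, C − Cc), where C is total MreB, keeping several points on the flat portion.

**Question 3. What independent reference does the assay need?**

Since crowding can displace Cc, they need a PEG-free pelleting series at the outset. Samples receive 2.5 mM MgATP, three hours at 37 °C and a 30-minute spin at about 436,000 × g. Extrapolating pelleted versus total protein to zero pellet gives Cc, whereas inactive protein can distort the supernatant level. Both estimates are apparent values, and neither describes filament dynamics in the bacterium.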